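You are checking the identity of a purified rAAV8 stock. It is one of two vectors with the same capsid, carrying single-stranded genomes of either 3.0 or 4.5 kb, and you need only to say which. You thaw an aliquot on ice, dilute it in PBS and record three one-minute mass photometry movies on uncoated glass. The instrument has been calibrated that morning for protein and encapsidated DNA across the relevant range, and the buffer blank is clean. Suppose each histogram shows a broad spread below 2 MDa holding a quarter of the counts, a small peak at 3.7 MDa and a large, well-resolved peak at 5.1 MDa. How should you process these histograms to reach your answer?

Your two candidates share a shell of about 3.7 MDa, so the difference lies in the cargo. At roughly 0.31 MDa per kilobase of single-stranded DNA, the shorter genome adds about 0.9 MDa and the longer about 1.4. Filled particles should therefore appear near 4.6 or 5.1 MDa.

During thawing and dilution, some particles could stick to the tube, break apart or release their DNA. Those events would lower the counts, add light material or increase the empty fraction. They would not make a filled capsid half a megadalton heavier, and two capsids stuck together would appear at 7.4 MDa or above.

On the glass, empty and filled particles may land with different efficiencies, but that changes peak heights, and identity rests on position. The spread below 2 MDa could be free protein, fragments, DNA or noise from the sample. Although it holds a quarter of the counts, it lies far from both capsid peaks. Debris coating the capsids should smear them and shift the empty peak too, yet that sits where expected.

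The conversion from contrast to mass could mislead if DNA were treated simply as protein, but the morning's calibration covers that. A 3.0 kb vector could also package extra DNA, though I would then expect a substantial population near 4.6 MDa with a heavier shoulder, which you do not see.

Fit the two capsid peaks in each movie, leaving the low-mass spread visible but outside the fits, and subtract the empty peak's centre from the filled peak's centre. Average the three differences and convert to length. Your figures give 1.4 MDa, or about 4.5 kb, so report the stock as the 4.5 kb vector. With only these two candidates and three agreeing movies, I am very confident of that call and would run nothing further.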